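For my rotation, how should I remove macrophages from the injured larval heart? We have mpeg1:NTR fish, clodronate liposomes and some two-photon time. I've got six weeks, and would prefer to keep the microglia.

I'd use the clodronate liposomes, injected into the circulation. They cross into the brain poorly, so should largely spare established microglia, whereas bathing mpeg1:NTR fish in metronidazole will kill both populations.

At 3 dpf, once microglia have colonised the brain, inject into the caudal or common cardinal vein, keeping clear of the pericardium. Pilot about 1, 2 and 5 nL of stock, then injure roughly 24 hours later, waiting 48 if depletion is incomplete. Bring the liposomes to room temperature and resuspend gently before loading, since they settle, and never freeze them. Use PBS liposomes as the control, with sham injuries for both groups.

Your line's fluorescent tag, if it has one, gives you the readout without prodrug. Count heart macrophages before injury and at 6, 24 and 48 hours afterwards, since they can return. Count tectal microglia in the same fish, or use neutral red. Allow two weeks for injection practice and dosing, three for independent clutches and one for analysis.

If clodronate depletes poorly despite good injections, pilot daily caudal vein metronidazole against vehicle in your NTR fish at 3 to 5 dpf. This route can ablate heart cells while apparently sparing nervous tissue, perhaps because the heart receives the drug before it disperses. It is unproven for mpeg1 and fresh macrophages may arrive, so repeat both counts.

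If you can't inject reliably by week two, bathe the fish in 5 to 10 mM metronidazole from a day before injury, include treated non-transgenic siblings, and accept the microglial loss. Two-photon ablation suits questions about the few macrophages already at the heart, but new ones soon arrive, so I'd spend that time on imaging.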